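When several things feed one measurement and we name it after just one, we overestimate that one.

Respiratory complex I is assayed by how quickly it consumes the fuel NADH. Preparations from the yeast Yarrowia can carry a second enzyme that consumes NADH too, so a dead mutant looks alive. A blank without enzyme misses this, because it also lacks the contaminant.

Likewise, a calf thymus powder traditionally called histone H3 can consist mostly of related proteins that purify with it. Weigh it out as H3 and you overstate the dose. Both totals are accurate, and both are mislabelled.

Now consider a plan.

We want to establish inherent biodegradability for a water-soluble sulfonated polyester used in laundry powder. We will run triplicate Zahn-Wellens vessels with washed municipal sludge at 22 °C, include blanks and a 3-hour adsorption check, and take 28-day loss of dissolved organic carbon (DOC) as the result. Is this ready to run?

Here too, everything that vanishes is credited to one process, so any other route inflates the score. DOC loss is our NADH consumption, or our weighed powder. The unwanted contributor is probably sorption of breakdown fragments to sludge or glass, which polymer-free blanks cannot reproduce. We could call a persistent material biodegradable.

The plan needs changing, because a clean 3-hour check cannot exclude sorption of fragments released later. The evidence is limited, but removal can be more than double the biodegradation. Measure oxygen uptake and DOC in the same sealed bottles, with CO₂ traps and 100–500 mg/L sludge solids, at 2.5–4 mg solids per mg test carbon. After 28 days, divide blank-corrected uptake by theoretical oxygen demand, and require 60% before claiming a pass.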